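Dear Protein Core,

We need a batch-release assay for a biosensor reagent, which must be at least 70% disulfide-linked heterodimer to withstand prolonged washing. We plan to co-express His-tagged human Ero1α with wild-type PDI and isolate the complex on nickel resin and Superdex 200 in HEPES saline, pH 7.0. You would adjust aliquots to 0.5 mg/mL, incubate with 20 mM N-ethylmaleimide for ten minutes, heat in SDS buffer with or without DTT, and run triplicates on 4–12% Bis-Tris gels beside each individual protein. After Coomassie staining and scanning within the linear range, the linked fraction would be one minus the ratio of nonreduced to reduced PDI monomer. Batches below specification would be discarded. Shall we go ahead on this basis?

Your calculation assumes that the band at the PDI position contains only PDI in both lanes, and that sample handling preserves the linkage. The individual protein lanes will expose any overlap if run both ways. For the second assumption, we need to ask whether anything in the sample could break the bond without DTT.

Wild-type PDI can, because it normally releases partners using the second cysteine of its active site. N-ethylmaleimide must block that thiol first, yet bound Ero1α may shield it, however high the dose. As SDS and heat loosen the complex, a thiol right beside the disulfide could react faster than reagent arriving from solution. The assay would create the monomer it counts. We cannot predict how much, but a batch well above 70% could read far below it with normal-looking controls.

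Please do not discard batches on this assay. We would report its result as a minimum and check it in two ways: against the molar ratio of the co-purified partners, and against a resolving-cysteine-to-alanine PDI complex processed alongside. Low apparent linkage despite equimolar partners, rising sharply in the mutant, would implicate the preparation. Because the mutation can also stabilise a transient bond, its value should not serve as a correction factor.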